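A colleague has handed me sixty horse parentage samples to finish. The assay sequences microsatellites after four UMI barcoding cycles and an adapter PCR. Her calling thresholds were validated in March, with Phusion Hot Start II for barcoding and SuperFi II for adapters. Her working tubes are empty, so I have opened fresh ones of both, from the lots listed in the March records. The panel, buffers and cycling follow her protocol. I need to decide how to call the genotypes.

Can I keep her thresholds? They would need remeasuring if the polymerase had changed, particularly in the barcoding step. Even enzymes that share proofreading and a DNA-binding domain can differ about twofold in stutter, and consensus would carry that difference through. A new lot would also call for a check, as would different cycling or loci.

My tubes contain the same enzymes from the same lots, and each is going into the same step under the validated conditions. The March measurements therefore describe the chemistry I am running. Opening a fresh tube gives me no reason to compare enzymes or derive new limits.

I will prepare the sixty libraries with the usual known-genotype control and blank. Then I will assign reads to loci, build consensus sequences from families with at least three reads, and apply her per-locus stutter thresholds. Provided the control types correctly and the blank is clean, as required on any run, I will call the genotypes and compare each foal with its proposed parents. The lot numbers go on the run sheet as usual.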